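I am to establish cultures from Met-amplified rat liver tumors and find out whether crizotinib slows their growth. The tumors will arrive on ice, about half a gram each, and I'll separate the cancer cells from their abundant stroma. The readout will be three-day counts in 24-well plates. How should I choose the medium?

I'll be judging a dependence after discarding the tissue that might activate it. Simplified conditions can make a real requirement look unimportant. Seedlings mildly short of auxin come to mind: their roots look fine on flat plates in constant light, but falter, inexplicably, when grown upright through darkness and then light.

My discarded stroma may provide Met's ligand, HGF. If controls idle without it, I could record sensitive cells as resistant.

Met-amplified mouse mammary cells can need HGF even given serum, EGF and insulin. Other labs' findings vary, so in rat liver I must check. I'll split each digest into that supplemented medium with and without 250 ng/mL HGF from first plating. Then I'll compare vehicle with 500 nM crizotinib at both HGF levels, accepting resistance only where matched controls multiply.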